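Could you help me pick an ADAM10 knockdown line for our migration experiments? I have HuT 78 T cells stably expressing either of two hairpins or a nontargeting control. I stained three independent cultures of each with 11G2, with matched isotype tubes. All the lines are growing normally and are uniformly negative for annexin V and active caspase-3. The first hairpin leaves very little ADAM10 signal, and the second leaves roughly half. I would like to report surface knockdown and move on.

You can make this choice with the data you have. Weak 11G2 staining becomes ambiguous when one population exposes phosphatidylserine, as apoptotic cells do, because the lipid probably moves the epitope too close to the membrane for binding. Your lines are all annexin V-negative, so it is reasonable to read the lower signal as less surface protein.

1. Apply the same viable, single-cell gates to every line, and confirm that antibody concentration and cytometer settings matched.
2. Subtract each sample's isotype median from its 11G2 median.
3. Calculate percent knockdown as 100 × (1 − corrected hairpin signal / corrected control signal), using the control from the same run.
4. Report the mean and spread across cultures. Inspect the histograms for a bright subpopulation that has escaped silencing, since a median can conceal one.

Take the first hairpin forward as your main line, and keep the second to see whether any migration effect tracks the degree of knockdown. You do not need another antibody clone or a biotinylation experiment to make this decision.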